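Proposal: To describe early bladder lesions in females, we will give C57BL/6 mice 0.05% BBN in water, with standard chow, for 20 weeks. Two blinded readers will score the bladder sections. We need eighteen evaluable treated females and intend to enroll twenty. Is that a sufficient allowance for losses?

Review: A small reserve relies on a survival forecast, and such forecasts can collapse when transferred between strains. Female sex alone would not justify yours. BALB/c females on this regimen often die before week 20, most likely from invasive cancer of the renal pelvis or ureter, which bladder sections miss. Two spares would be too few for them.

You have specified C57BL/6 females, however, and these are the animals that the familiar forecast describes. Their bladder disease develops slowly, early deaths are few, and upper tract tumors aren't expected within your window. An ordinary allowance is reasonable, so enroll twenty and keep the week 20 bladder harvest.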